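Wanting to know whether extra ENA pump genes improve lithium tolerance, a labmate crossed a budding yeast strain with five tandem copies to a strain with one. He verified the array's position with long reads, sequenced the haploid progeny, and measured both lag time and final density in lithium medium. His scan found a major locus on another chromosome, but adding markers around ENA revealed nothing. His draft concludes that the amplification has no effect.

The draft supports only the statement that no haplotype effect was detected. Neither the array's position nor denser markers show that progeny received five copies. Repeats can be lost while the flanks persist, which pulls the marker effect toward zero.

The essential revision is to count copies in each phenotyped segregant, ideally from the assayed culture, using deduplicated repeat-unit depth over single-copy flanking depth. Plotting those counts by haplotype will show whether this array actually changed, which cannot be assumed from other loci.

He should then fit trait = a + b × copies + c × genotype + d × copies × genotype, coding the major locus as 0 or 1. The two dosage slopes are b and b + d, and both need confidence intervals. Lag and density require separate fits because they may respond in different backgrounds. He should also flag rare combinations, try copies as categories to detect saturation, and refit among carriers of the amplified haplotype to address linked variants.

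Any effect should be confirmed in otherwise identical clones, recounted during the experiment, with a single-copy control in the responsive background.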